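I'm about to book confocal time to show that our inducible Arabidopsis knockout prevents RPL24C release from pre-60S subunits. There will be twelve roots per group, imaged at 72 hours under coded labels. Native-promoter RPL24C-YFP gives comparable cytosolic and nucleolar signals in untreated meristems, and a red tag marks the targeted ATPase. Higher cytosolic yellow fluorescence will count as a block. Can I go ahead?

Consider what that fluorescence contains. It is already substantial, and it counts molecules both on and off ribosomes. Pooling unlike populations can misrepresent them all, because a shift in one is mixed with whatever the rest do. Psychologists meet this when a few people copy a hidden demonstration exactly, failures and all: the group's average suggests forgetting, though those people remember every location.

Here the misrepresented group is the RPL24C stuck on particles. It increases after knockout, yet overall cytosolic RPL24C-YFP dims in Arabidopsis. That dimming has no established explanation, and you would never predict it from the accumulation seen in yeast and human cells. You'd wrongly report that release continues.

Postpone the booking until you have YFP-NOG1-1 in this background. This nucleolar factor is thought to depend on RPL24C removal for its own release, and it appears in the cytosol when that step fails. Measure background-subtracted cytosolic gain in cells lacking the red tag, with settings matched to controls. Don't rely on a cytosol-to-nucleus ratio alone, since nuclear loss also raises it. Back up the images with proteomics of cytosolic 60S fractions, looking for enrichment of RPL24C itself.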